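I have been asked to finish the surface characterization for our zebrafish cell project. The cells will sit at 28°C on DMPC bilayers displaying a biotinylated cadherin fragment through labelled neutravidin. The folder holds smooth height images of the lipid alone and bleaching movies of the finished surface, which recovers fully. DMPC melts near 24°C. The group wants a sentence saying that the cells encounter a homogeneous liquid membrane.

Four degrees is a slim margin, and neither the melting point nor those height images included protein. Attaching neutravidin can apparently produce gel islands just above melting. My movies would miss them, since they are too small to see and the surrounding liquid still refills the spot.

My priority is therefore a new pair of atomic force micrographs, about 3 µm wide, at 28°C. I will scan the bare membrane, inject our usual protein loading, wait an hour and rescan.

I also need recovery speed. With a brief circular bleach of radius w and half-time t, D = 0.224w²/t. I will compare that with a fully fluid DOPC reference, matching support, anchors, loading and temperature. Obstacles might cost only a tenth or two of the speed, and different lipids diffuse differently anyway, so the images carry most weight.

The evidence comes from DMPC/DPPC mixtures, so ours may behave differently. If patches appear, I will test for protein clusters by scanning the coated reference and cycling the temperature. For now, I can write only that the cadherin moves in connected fluid, possibly around nanodomains.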